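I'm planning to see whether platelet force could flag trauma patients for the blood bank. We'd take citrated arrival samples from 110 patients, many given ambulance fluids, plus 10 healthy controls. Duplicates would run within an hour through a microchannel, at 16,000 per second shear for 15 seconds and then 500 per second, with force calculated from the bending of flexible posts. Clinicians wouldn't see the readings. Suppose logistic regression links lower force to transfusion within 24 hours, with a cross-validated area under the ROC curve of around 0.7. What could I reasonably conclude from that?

The blood has already been altered by the time you draw it. Some platelets have been consumed at wounds, the rest have been exposed to shock, and ambulance fluids have diluted them. Since sicker patients receive more fluid, dilution could link low force with transfusion. Roughly, half a litre to a litre of crystalloid dilutes blood by 5 to 20%, lessening as it leaves the circulation. That usually leaves the platelet count adequate, so it could contribute, but is unlikely to explain a large force deficit except after heavy resuscitation. Even then, the reading would still flag patients who go on to receive blood.

In the tube, citrate adds a fixed dilution, and an hour's wait is acceptable. In the channel, the shear burst seeds aggregates, which then contract at lower shear. Only platelets that attach contribute, so the final bend reflects count, haematocrit, von Willebrand factor and antiplatelet drugs as well as contractility. These would need to be separated for a claim about mechanism, but they are legitimate parts of a predictive signal. Because clinicians never see the number, it cannot prompt the transfusions it predicts.

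You could reasonably conclude that lower arrival force is a modest predictor of transfusion within 24 hours, provided the model uses only the patients. A randomly chosen transfused patient would rank as higher risk than an untransfused one about 70% of the time, with uncertainty of roughly 0.6 to 0.8 if a few dozen are transfused. That justifies external validation and checking whether force adds to vital signs, platelet count and fluid volume. It would not establish a stand-alone trigger, or that weak platelets cause the bleeding.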